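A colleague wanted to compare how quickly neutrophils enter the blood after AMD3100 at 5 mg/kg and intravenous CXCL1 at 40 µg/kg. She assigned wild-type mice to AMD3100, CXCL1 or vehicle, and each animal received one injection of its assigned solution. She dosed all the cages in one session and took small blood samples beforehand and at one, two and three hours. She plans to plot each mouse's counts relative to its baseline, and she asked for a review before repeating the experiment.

Her design can go ahead as written. These two reagents deserve a second look because, at these doses, giving both to the same mouse simultaneously can kill it rapidly, even if it is wild type. For that situation, the default is AMD3100 first and CXCL1 20 minutes afterward. Support for the hazard is limited and experience varies among laboratories, so anyone combining them should check the schedule in a few closely watched animals.

Here, however, each mouse receives only one solution. The agents never meet in an animal, and treating neighboring cages in the same session creates no interaction. A waiting period or a second vehicle injection would add handling without any benefit.

She should keep the single injection as time zero and continue her usual welfare monitoring. For each sample, she should divide the absolute neutrophil count by that mouse's predose count, then compare when the groups peak. Absolute counts belong beside the ratios, since a low starting value exaggerates a fold change. The repeat needs no change in dosing.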